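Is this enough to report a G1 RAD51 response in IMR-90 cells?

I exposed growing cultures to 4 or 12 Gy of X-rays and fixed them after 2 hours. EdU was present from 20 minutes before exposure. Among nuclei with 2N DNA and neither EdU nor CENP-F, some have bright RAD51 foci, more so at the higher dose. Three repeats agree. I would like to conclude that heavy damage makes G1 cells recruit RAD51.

That conclusion could credit G1 cells with a response that began in G2 or mitosis. Your markers describe each cell at fixation. One that was irradiated late in the cycle and then divided gives two damaged daughters that pass all your gates, including EdU, because replication ended before labeling began. Even high doses do not guarantee that the checkpoint stops every cell, and repeats would reproduce the error.

The deciding experiment is to prevent division in a parallel culture.

1. At each dose, compare irradiated and sham dishes, both with nocodazole and with solvent alone.
2. Begin treatment an hour before exposure and continue until fixation, including in any fresh medium. Start with 50 ng/mL. You want the lowest concentration that collects mitoses in shams with no anaphases or telophases.
3. Retain continuous EdU to remove early S cells, which stain weakly for CENP-F. Discard mitotic figures and all 4N nuclei, since escape from arrest can produce a G1-like appearance.
4. Count roughly 200 G1 nuclei per group in each of three runs. Report the percentage with foci. Where foci merge, also multiply their total area by their mean intensity in each nucleus.
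5. Calculate irradiated minus sham for solvent, and again for nocodazole.
6. Check that S/G2 nuclei still make RAD51 foci in the drug, or a loss could simply mean suppressed recruitment. Stain for RPA as well. Little or none in G1 argues against active resection.

A response that disappears probably came through division, and carry-over could account for all of yours. A smaller response suggests two sources. An unchanged one supports recruitment within G1, without proving that recombination finishes.

The support for this explanation is narrow and rests on drug effects rather than filmed divisions, so test it in your cells. Until then, write only that they were "in G1 at fixation."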